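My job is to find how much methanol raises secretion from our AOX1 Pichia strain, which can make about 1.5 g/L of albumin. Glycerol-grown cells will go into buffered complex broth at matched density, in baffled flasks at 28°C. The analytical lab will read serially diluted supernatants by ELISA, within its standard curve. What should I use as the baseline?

Leaving out methanol is the obvious choice, though an uninduced system may not be silent, and a sensitive response can inflate the remainder. Cells with disabled calcium channels can keep spiking, probably on an undetectable trickle of calcium. Similarly, a strong secretor on a colony immunoblot over buffered complex agar can look as dark without methanol as with 1%, while only weak ones seem to show grading.

But making a little look like a lot takes a readout that hits its ceiling. My samples will be diluted into the calibrated range, where a small output reads as small.

I'll use methanol-free flasks as the baseline, harvest them alongside the induced ones, correct for dilution and report the increase.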